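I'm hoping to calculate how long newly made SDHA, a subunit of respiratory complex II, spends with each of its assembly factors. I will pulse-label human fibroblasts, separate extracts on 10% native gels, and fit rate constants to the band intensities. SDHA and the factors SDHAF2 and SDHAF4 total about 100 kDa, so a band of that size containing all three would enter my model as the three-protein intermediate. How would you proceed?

Native migration need not follow mass. On 10% gels, purified human SDHAF4 carries SDHA complexes to about 150 kDa, while SDHA–SDHAF2 and one rung of SDHAF4's own ladder run near 100 kDa. If fibroblasts behave likewise, you would time the wrong intermediate.

Labs disagree on these positions, so run each purified protein and verified complexes beside your extract. Should you add membrane-bound stages, match the standards' detergent and lipid to the extract's. Test binding by co-immunoprecipitation, then fit rates only to bands whose migration and binding agree.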